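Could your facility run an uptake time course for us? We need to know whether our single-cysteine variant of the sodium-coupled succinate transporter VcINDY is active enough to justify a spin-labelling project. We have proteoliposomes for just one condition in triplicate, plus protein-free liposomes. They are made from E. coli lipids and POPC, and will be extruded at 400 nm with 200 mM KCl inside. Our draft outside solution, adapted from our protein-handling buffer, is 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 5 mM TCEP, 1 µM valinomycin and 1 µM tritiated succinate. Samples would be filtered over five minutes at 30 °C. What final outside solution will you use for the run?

There is material for only one condition, so a low signal must reflect the variant and not the buffer. The labelled succinate starts outside at 1 µM, mostly as the transported dianion at pH 7.5. Nothing in the draft should precipitate or consume it, and little should cross bare lipid in five minutes.

It next has to find a sodium-loaded binding site. The 100 mM NaCl should support that, but the site also meets TCEP at five thousand times the succinate concentration. TCEP is a small molecule with three carboxylate arms, and VcINDY recognises small carboxylates. I do not know that it binds, but even millimolar affinity would reduce uptake appreciably. Protein-free liposomes would not expose that loss, and a healthy variant could look poor.

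Leaving TCEP out could let the cysteine oxidise, but that seems unlikely to matter over five minutes without an added oxidant. Its job was protection during lengthy protein handling, and transport itself needs no reductant. Omission also removes any acidification from a TCEP hydrochloride stock.

Succinate then crosses with three sodium ions, bringing one net positive charge inward. Valinomycin lets potassium leave in compensation, and the twofold potassium gradient sets about 18 mV, negative inside. A larger voltage might speed uptake, but the inward sodium gradient already supplies ample drive. The salts total 200 mM on each side, so the vesicles should not swell and spill their contents.

At filtration, vesicles extruded at 400 nm should be retained on the usual membranes. Free label sticking to filter or lipid will also appear with the protein-free liposomes and can be subtracted.

I will use 20 mM Tris/HEPES at pH 7.5, 100 mM NaCl, 100 mM KCl, 1 µM valinomycin and 1 µM tritiated succinate, with no TCEP, and run the protein-free liposomes in the same solution. I am confident this is a fair test of activity, while inhibition by TCEP remains a plausible risk that costs almost nothing to avoid.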